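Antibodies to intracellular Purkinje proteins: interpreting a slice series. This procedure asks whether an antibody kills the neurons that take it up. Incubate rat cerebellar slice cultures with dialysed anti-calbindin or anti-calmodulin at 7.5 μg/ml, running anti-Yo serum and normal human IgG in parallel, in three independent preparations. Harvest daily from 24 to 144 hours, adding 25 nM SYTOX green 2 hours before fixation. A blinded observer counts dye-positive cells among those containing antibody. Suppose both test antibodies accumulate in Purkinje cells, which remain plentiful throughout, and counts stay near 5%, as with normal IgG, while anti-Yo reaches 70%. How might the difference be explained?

Following the antibody from medium to final count, the first place to lose it is before uptake, but both test antibodies accumulate in Purkinje cells. Dialysis also removes small preservatives that could cause unrelated toxicity.

The next loss could be at staining, since SYTOX misses early apoptotic cells with intact membranes. To conceal killing comparable to anti-Yo, however, most affected cells would have to remain sealed for days or disappear between harvests. Apoptotic cells in culture normally become permeable or are cleared, so daily sampling to 144 hours should reveal rising counts or a thinning population. You see neither, while anti-Yo shows that the dye reaches and labels dying cells. A little death could be missed, but hardly enough to bridge 5% and 70%.

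The likeliest explanation is therefore target specificity. Taking up and accumulating antibody against an intracellular protein is insufficient to kill Purkinje cells at this dose and duration. Anti-Yo probably disrupts something essential through its antigen, whereas the other antibodies leave their abundant targets sufficiently functional. Because anti-Yo was supplied as serum, attributing the killing specifically to Yo binding would take a further step, such as showing that adsorption with Yo antigen removes the toxicity.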